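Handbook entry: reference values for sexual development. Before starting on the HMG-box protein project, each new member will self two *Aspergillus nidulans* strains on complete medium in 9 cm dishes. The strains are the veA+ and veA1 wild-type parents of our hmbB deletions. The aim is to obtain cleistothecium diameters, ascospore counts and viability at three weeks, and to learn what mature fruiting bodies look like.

1. Check the genotypes, because they decide the plates. Deletions of hmbB form only barren or small cleistothecia on standard plates and need deep, unsealed agar for a few to reach normal size. Both strains here are wild type.
2. Inoculate ordinary plates and tape them, since both backgrounds produce normal cleistothecia with mature spores this way.
3. Incubate at 37 °C in darkness, which favours sexual development.
4. At three weeks, measure diameters, count ascospores and plate a known number, since counts alone do not show viability. Use these values as your reference.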